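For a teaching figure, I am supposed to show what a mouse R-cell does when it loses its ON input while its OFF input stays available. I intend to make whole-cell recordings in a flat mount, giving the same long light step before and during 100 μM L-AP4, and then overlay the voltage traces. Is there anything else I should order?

Nothing else is needed. ACET matters when the aim is to silence OFF input to R-cells, since some survives L-AP4, D-AP5 and DNQX. Labs differ on that, so for such a job I would check voltage with and without ACET. My figure only requires blocking the ON pathway, and L-AP4 does that. When the depolarization turns into a hyperpolarization, I will be seeing the very OFF input I am meant to show. I will use L-AP4 alone and overlay the traces as planned.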